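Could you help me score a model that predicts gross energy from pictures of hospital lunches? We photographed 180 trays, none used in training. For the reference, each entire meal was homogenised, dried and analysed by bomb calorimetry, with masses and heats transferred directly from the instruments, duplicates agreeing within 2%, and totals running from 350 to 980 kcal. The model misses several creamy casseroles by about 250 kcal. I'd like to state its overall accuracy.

You can score these directly. References become a worry when they are summed from recorded ingredient weights, because one misplaced decimal can add thousands of calories and dominate the error statistics. That calls for checking the ingredients and reporting scores before and after correction. Your values come from replicated measurements of the food itself, captured electronically, and all are plausible for lunch. There is no ingredient ledger behind them to repair.

Here is my plan.

1. Calculate d as predicted minus measured energy for all 180 trays.
2. Report mean absolute error as mean(|d|), and also express it as a percentage of mean measured energy.
3. Give the bias, mean(d), and Bland–Altman limits of mean(d) ± 1.96 × SD(d).
4. Plot d against the average of prediction and measurement to see whether scatter grows with meal size.

Leave the casseroles in. Cream is hard to see in a picture, and those misses belong in an honest account of the model's performance. One evaluation against your existing values answers the question.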